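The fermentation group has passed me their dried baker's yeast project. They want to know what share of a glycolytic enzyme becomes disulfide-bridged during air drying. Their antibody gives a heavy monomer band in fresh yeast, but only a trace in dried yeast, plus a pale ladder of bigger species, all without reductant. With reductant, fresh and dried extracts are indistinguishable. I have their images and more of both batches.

That pale ladder hardly accounts for such a heavy band. Perhaps much of the enzyme never shifted, and oxidation simply stopped the antibody from binding. Reduced extracts would match in either case. I know of only thin evidence for such hiding, so I want to see directly whether signal returns at the original monomer position.

That calls for reducing after electrophoresis, on a diagonal gel. I'll cap thiols with N-ethylmaleimide before breaking the cells, spike in markers, and run both batches non-reduced. The cut lanes get 15 minutes in 500 mM DTT at 65 °C, with other concentrations tried to establish the plateau. Then I'll turn each through a right angle onto a new gel, run with reducing buffer on top, and blot.

Keeping exposures below saturation, I'll take D as the monomer on the marker diagonal and C as everything at that height originating from bigger species. The group gets C/(C + D), flagged as rough because the largest material may stay in the well. Until then, I won't quote a share.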